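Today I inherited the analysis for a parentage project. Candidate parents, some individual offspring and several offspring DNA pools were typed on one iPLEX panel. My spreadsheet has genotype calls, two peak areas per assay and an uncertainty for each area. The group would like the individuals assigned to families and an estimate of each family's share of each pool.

I should subtract each peak's area uncertainty from its area before forming any proportion. It is tempting to save that column for quality control, but an absent allele often gets a small area, probably baseline noise, which drags homozygotes toward the middle. Subtraction can remove much of that scatter and hardly shifts heterozygotes.

For every individual and pool, then, x = area_A − uncertainty_A and y = area_B − uncertainty_B. Assays with x + y under about 3 become missing. I'll tune that threshold on uncalled assays, keeping those with adequate signal, and set leftover negatives to zero. The B proportion is p = atan2(y, x)/(π/2), in radians.

All called individuals go into each SNP's genotype means and standard deviations. Evaluating the three normal densities at an individual's p and scaling them to total one gives its genotype probabilities for parentage.

My other priority is calibrating pools against all three means. I'll interpolate linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping at the ends. If BB averages 0.78, a pool reading 0.78 is essentially all B, which a heterozygote-only correction would miss.

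Family shares come from nonnegative least squares of pool frequencies on parental mean frequencies, rescaled to sum to one. Each SNP's weight is the squared Welch t-statistic between the clusters bracketing the pool. With around 50 SNPs and a dozen families, shares will be rough.

Support for subtraction rests on cluster plots from one panel, and the angle isn't proven better than a simple ratio. I'll therefore plot sqrt(x² + y²) against p with and without subtraction, and compare pools with their genotyped members, watching for erased rare alleles. I'll also repeat parentage with 1% genotype error, since tight clusters let one conflict overturn an assignment. Neither error model is established as better, but I'll allow for error if heterozygotes sometimes lose a peak.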